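On a quick reading, I'd have said that a stalled cellulose-cutting copper enzyme had run out of ascorbate, its reducing agent. But the enzyme can die first, and fresh enzyme alone restarts the reaction. Supplying more ascorbate with it can lower the yield, probably by generating damaging peroxide.

Porous polymer beads, made by dispersing an oily solution in water, are similarly awkward. Large pores appear only over a narrow range of oil-to-water ratios, possibly because hardening must be neither too quick nor too slow. In both cases, something necessary becomes counterproductive in quantity.

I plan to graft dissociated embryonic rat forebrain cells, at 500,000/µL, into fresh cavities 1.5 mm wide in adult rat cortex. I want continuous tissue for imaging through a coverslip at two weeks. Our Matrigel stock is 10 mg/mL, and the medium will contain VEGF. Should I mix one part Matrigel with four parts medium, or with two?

The attraction of 1:2 is that it supplies more of a needed ingredient, just as the extra ascorbate or oil does. Filled cavity is my equivalent of yield or pore size, and it too may peak early, though these systems share no mechanism.

In mice, 1:2 and 1:3 can leave grafts inconsistent and separated from the host, while 1:4 sets adequately at about 2 mg/mL, short of the customary firm-gel figure. At 1:5 the grafts tend to be smaller. So the richer option could cost me the very continuity I need. Even the mouse findings vary by laboratory, and for rats this is only a suspicion.

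I'll provisionally choose 1:4, mix it cold, and give it up to 30 minutes to gel. Before the imaging cohort, I'll run it beside 1:2, 1:3 and 1:5 in a few rats, and choose by area, evenness and gaps at two weeks.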